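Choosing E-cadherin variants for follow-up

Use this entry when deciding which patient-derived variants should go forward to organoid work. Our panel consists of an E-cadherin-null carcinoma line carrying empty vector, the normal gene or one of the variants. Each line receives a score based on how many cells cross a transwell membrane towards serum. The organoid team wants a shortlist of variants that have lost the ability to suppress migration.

Transwell counts reflect junctional restraint only if junctions exist when migration starts. Without them, even normal E-cadherin can look defective, spoiling the shortlist.

1. Plate 40,000 cells per 6.5 mm insert, because junctions require contact.
2. Keep both compartments serum-free for 12 hours, so contacts broken by trypsin can rebuild.
3. Stain a spare normal-gene insert for border α-catenin, since starvation does not produce junctions in every line.
4. Transfer the inserts gently onto serum to preserve the layer.
5. Shortlist variants resembling empty vector only if the normal gene clearly reduces crossing, since otherwise the scores cannot identify lost function.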